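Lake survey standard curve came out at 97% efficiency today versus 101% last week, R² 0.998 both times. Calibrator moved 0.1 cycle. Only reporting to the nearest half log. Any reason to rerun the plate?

No, I wouldn't rerun it. Efficiencies of 97% and 101% are both comfortably within the usual 90 to 110% range, and that difference is ordinary variation between standard curves. The calibrator's 0.1 cycle shift amounts to about 7% in quantity, whereas half a log is roughly threefold, or 1.7 cycles.

As long as your no-template controls are clean and the replicates agree as usual, quantify against today's curve and report the results.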